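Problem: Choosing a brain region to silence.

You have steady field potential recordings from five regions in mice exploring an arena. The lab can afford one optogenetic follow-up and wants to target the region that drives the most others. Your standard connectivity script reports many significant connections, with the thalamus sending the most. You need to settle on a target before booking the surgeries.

Background: Field potentials largely reflect summed synaptic currents, driven by neurons with thresholds and saturating responses. Some couplings may therefore be nonlinear. Even a few can make autoregressive measures, including partial directed coherence (PDC), report false connections network-wide that pass phase-shuffled testing. Your leading region might merely be a proxy for inputs the model cannot represent.

Remedy: Verify the edges before ranking regions.

1. Rebuild the network using partial mutual information on mixed embedding (PMIME). Covering all plausible delays, select each target's most informative lagged inputs one at a time, conditioning on earlier selections, until nothing significant is added.
2. Compare edge counts and identities. If PDC is far denser and substantially different, set its entire ranking aside.
3. Consider whether communication is confined to a rhythm such as theta. Use PMIME for broadband nonlinear coupling and PDC for linear band-limited coupling, which PMIME handles poorly. If coupling is nonlinear and band-limited, leave the target undecided.
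4. Because findings differ across labs, confirm that your chosen measure recovers known drivers in simulations resembling your recordings.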